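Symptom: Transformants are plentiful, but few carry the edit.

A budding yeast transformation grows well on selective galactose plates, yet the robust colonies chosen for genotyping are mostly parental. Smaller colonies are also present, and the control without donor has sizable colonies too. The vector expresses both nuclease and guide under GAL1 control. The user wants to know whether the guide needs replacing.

Check: Count the GAL1 promoters. If there is just one, mixed sizes are no reason to change how you pick, so look for other faults.

Likely cause: If there are two, they may have recombined. This is thought to remove editing functions but spare the marker, letting unedited cells outgrow those burdened by cutting and repair. It can also explain the control plate, so the guide may be fine.

Remedy: Switch to small colonies, even for an edit with no expected growth defect. Use uncrowded plates grown for four to five days at 30°C, and record size before restreaking. Genotype eight to twelve with primers external to the donor arms, then sequence clear positives. Given a positive fraction p, round up ln(0.05)/ln(1 − p) to find how many picks offer a 95% chance of an edited clone.

Follow-up: Compare hit rates for both sizes, as this behavior is documented for few constructs. If a clone stays slow after plasmid loss, suspect a petite or a deleterious edit.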